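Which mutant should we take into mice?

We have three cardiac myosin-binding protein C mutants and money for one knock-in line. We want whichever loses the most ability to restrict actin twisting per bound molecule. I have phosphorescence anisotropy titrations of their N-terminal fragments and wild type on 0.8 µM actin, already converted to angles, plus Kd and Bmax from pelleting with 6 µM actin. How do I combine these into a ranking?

Get one more dataset before choosing. Your Kd and Bmax are apparent constants that may not hold at 0.8 µM actin. If one mutant binds half as much as predicted, it will look half as effective per molecule, and you could build the wrong mouse. Checking wild type alone is insufficient, because related constructs can transfer differently. Depletion correction is necessary, but cannot supply the missing measurement.

1. Repeat the cosedimentation for all four proteins at 0.8 µM actin, with the label, phalloidin, buffer and temperature used for anisotropy. Span the full titration. A 300 µl sample holds as much actin as 40 µl at 6 µM.
2. Calculate v, fragments bound per protomer, from those pellets alone.
3. Fit θ = θsat − (θsat − θ0)(1 − v)^n, where θ0 and θsat are the bare and saturated angles, and n approximates the protomers affected per fragment.
4. Rank by n(θ0 − θsat), the effect per molecule at low occupancy, and report both factors.

Evidence for such transfer failures is thin, so overlay your old predictions to see whether any were wrong.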